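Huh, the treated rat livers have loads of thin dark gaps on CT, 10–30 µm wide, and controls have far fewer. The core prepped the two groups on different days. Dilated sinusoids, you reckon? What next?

My first bet is cracks or shrinkage gaps from preparation. Dilated sinusoids can be that wide, but treatment and prep day are completely confounded, so these scans alone can't establish a treatment effect.

The quickest check is to follow a few dozen gaps in all three planes. Cracks are sheets that persist as lines through many slices, often with sharp tips and matching edges, and they cut across the anatomy or reach the surface. Sinusoids are branching tubes, round in cross-section, that converge on central veins, and real dilation often favours one zone of the lobule. If the samples are in wax or liquid, check the grey values too. Gaps as dark as outside air point to drying or poor infiltration, although air can also fill real vessels.

Next, get H&E sections from three or so scanned samples per group, matched to the CT and read blind. Widened channels with an endothelial lining, sometimes with red cells or thinned hepatocyte plates, support dilation. Unlined splits through cells are artefact. Sectioning makes its own cracks, so look at the same gaps you saw on CT.

Ask the core what differed between the days, especially fixation time, dehydration, drying, staining and any freezing. Normal sinusoids can be faint in wax yet clear in freeze-dried liver, which also shrinks substantially. Visibility in wax varies between labs, so check whether your control slides show open sinusoids that CT missed. Ask about collection too, because higher perfusion pressure or congestion at death can widen real sinusoids without any treatment effect. Confirm that the scan and reconstruction settings matched, since a sharper scan reveals more thin gaps.

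The deciding experiment is to take spare fixed tissue from the same lobe in both groups, process it together with gentle graded dehydration, and scan it coded and in mixed order. If the difference disappears, it was the prep. If lined channels stay wider, measure their diameter and volume fraction by zone, with the animal as your unit. If only the cracks persist, treatment may have made the tissue more fragile. With no spare tissue, fall back on any histology blocks taken at necropsy.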